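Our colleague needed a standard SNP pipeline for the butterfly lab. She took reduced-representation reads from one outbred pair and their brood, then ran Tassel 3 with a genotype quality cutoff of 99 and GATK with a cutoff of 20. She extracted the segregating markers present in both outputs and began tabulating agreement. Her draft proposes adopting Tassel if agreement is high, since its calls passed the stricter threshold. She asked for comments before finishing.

The proposed check cannot support that choice. False heterozygotes mostly turn invariant positions into apparent rare variants, and extracting shared, segregating markers removes those positions. The cutoff offers little reassurance either, because quality scales differ between programs. Tassel 3 at 99 can admit many times more spurious SNPs than GATK at 20, although the evidence is too narrow to predict the gap for this brood.

She should return to both complete outputs, excluding stray or poorly sequenced individuals, repeats, fixed alternative sites and sites under 80% called after quality filtering. For each site she needs the heterozygous fraction of called individuals (Ho) and the minor allele's share of called alleles (MAF). These identify the cross more reliably than parental calls do.

| Site statistics | Cross | Errors to count |
|---|---|---|
| Ho <0.2 | AA×AA | All minor-allele carriers |
| Ho 0.2–0.8, MAF ≤0.37 | AA×Aa | Minor homozygotes, inconsistent parents |
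| Ho 0.2–0.8, MAF >0.37 | Aa×Aa | Homozygous parents |
| Ho >0.8 | AA×aa | Homozygous offspring, heterozygous parents |

She should then vary the cutoffs and compare each row's errors at matched yield, meaning total calls in the middle two rows. The first row deserves the closest attention.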